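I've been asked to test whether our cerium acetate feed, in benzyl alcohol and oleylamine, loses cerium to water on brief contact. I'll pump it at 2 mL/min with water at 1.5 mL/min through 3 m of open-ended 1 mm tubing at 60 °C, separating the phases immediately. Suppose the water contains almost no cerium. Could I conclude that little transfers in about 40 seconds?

That time comes from dividing volume by flow, which assumes that neither stream expands much. A carrier turning to vapour breaks the assumption. In the ceria synthesis at 120 and 180 °C, water is purposely left to boil, apparently sweeping the tube clear, and the calculated transit time no longer applies.

But that takes a bath hot enough to boil the mixture. At 60 °C, water's vapour pressure is only about a fifth of an atmosphere, and these organics add next to nothing. Both streams stay liquid. The tube holds 2.36 mL, which at 3.5 mL/min gives about 40 seconds. I can draw that conclusion and quote the calculated time as usual.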